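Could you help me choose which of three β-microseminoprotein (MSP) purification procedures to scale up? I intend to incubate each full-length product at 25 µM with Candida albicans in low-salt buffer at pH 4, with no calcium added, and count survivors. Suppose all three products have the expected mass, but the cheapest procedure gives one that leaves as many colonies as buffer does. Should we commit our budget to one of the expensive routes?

Ranking products by their killing relative to buffer is the standard approach, but it can eliminate a procedure that makes usable protein. Purified MSP can appear inert under your conditions and still kill when EDTA is present. Calcium inhibits MSP, and leaving it out does not free a preparation of metals, although nothing here shows what is holding your product back.

Before comparing costs, assay all three products on one cell suspension. Test each at 25 µM, both alone and with 25 µM EDTA, alongside buffer and 25 µM EDTA alone. Plate after four hours at 37°C. For each product, divide its colony count by the buffer count, then divide its count with EDTA by the EDTA-only count. If EDTA kills by itself, reduce it and repeat.

Should the cheap product fail both ways while the others kill, set that route aside. Should it kill only with EDTA, let the intended use decide. Keep the cheap route in contention, with its EDTA requirement stated, if your later experiments tolerate a chelator. Otherwise, fund a route whose product kills unaided.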